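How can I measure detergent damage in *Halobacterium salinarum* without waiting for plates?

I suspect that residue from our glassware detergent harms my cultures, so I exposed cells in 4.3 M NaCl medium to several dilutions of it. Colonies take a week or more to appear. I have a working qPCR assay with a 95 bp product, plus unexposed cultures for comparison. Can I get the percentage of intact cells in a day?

Yes, use propidium monoazide (PMA), which stops DNA in leaky cells from amplifying, but order new primers first. A product as short as yours allows only about 3 cycles of suppression, so a completely dead sample would look more than 10% intact. Aim for 580 bp.

You must also disaggregate the S-layer, or even that longer product will stall around 6 cycles. Since salt itself hampers PMA, resuspend your pellet in 2 M NaCl, 25 mM KCl and 15% sucrose, which keeps live cells whole. Add EDTA to 5 mM and wait 10 minutes for the rods to round up.

Split the sample and add 50 µM PMA to one tube. Both get 10 minutes of darkness and 40 minutes of 470 nm light on ice, followed by lysis in water and qPCR.

Subtract the live control's dye-induced Ct delay from your sample's and call the remainder d. Percent intact is about 100 × 2^−d. This rests on one strain, so check that yours gives almost no delay alive and at least 10 cycles after 10 minutes at 70°C.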